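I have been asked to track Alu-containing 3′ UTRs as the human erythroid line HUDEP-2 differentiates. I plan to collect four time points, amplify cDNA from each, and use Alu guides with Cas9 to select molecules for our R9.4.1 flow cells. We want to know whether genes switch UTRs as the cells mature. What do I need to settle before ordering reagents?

Comparing UTR usage takes decent counts at every stage, so yield comes first. This is amplified cDNA from a human line, cut at Alu, and in that material the familiar sequence of phosphatase, Cas9 and ligase leaves adapter in over half the pores. Less than a tenth would be reading my samples.

My most important purchases are therefore terminal transferase and ddGTP. Two hours with these at 37 °C blocks the existing 3′ ends and all but removes the adapter problem. I must heat-inactivate and bead-purify before going on to dephosphorylation and cutting.

I also need thermolabile protease, since digesting after the cut roughly quadruples yield. That takes 10 minutes at 56 °C, followed by 15 minutes at 70 °C to inactivate it ahead of dA-tailing and ligation.

With both changes, early output should be about fortyfold higher, close to that of an untargeted cDNA library. The price is one more cleanup and around three hours. I will order all three reagents and prepare every time point this way.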